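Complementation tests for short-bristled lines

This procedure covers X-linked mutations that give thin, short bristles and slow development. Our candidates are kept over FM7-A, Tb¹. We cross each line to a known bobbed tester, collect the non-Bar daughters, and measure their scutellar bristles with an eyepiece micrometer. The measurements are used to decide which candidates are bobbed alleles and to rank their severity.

1. Rebalance each candidate over fluorescent FM7c, then make a recessive fourth-chromosome marker homozygous. FM7-A is a translocation whose rDNA and essential X tip ride on an unmarked fourth, Ts(4). Non-Bar daughters can inherit this extra rDNA, which can mask a bobbed allele. Outcrossing alone may leave Ts(4) behind, whereas two marked fourths displace it.

2. Keep to that order. FM7-A males die without Ts(4), so marker homozygotes cannot be recovered among them. Choose a marker that leaves bristles alone.

3. Verify the replacement. Mate balancer females to marker homozygotes and backcross their balancer daughters. About half the balancer sons should show the marker. If essentially none do while some balancer sisters do, the translocation remains.

4. Check the tester's pedigree, and clean it likewise if it passed through FM7-A. Flies with normal X chromosomes can carry one or two copies of Ts(4) unnoticed.

5. Measure bristles using the cleaned lines. Repeat earlier tests, because you cannot correct them by assuming that a Mendelian fraction of daughters received Ts(4).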